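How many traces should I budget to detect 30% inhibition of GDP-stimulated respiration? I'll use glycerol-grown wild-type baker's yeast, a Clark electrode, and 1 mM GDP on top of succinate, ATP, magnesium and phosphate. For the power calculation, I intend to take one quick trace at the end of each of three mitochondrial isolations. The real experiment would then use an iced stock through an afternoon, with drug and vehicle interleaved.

Your pilot samples only first measurements, whereas the experiment will consist almost entirely of later ones. If material has a short-lived starting state, such pilots can agree beautifully with each other while describing a signal that is gone when the real work begins.

That is a real risk with this assay. From a baseline near 200 nmol O/min/mg, GDP can give about 2.3-fold stimulation in the first trace, and then about 1.25-fold for five hours or more. The increment falls from roughly 250 to 50. You would plan to detect a difference of 75 when the actual target is about 15. With similar absolute scatter, that calls for something like 25 times the replication, so you could easily dismiss a working inhibitor. These sizes come from one strain, so measure your own.

Run the pilot on the plateau. Record an untreated first GDP trace and keep it apart. From 15–30 minutes afterwards, repeat vehicle until two consecutive responses, each minus its own baseline, agree within your usual repeatability. Collect several more, and put their mean and scatter into the power calculation.

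Then budget at least four extra traces on every experimental day: the separately reported opener, two or more to establish the plateau, and a vehicle trace at the end to verify it. Interleaving cannot cancel the initial drop, so count only the balanced drug and vehicle traces run after the plateau is confirmed.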